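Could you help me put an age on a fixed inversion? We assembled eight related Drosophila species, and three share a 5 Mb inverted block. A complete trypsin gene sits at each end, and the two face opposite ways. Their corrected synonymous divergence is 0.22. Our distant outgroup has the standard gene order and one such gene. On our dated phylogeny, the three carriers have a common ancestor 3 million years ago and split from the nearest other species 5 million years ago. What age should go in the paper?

On present evidence, report 3–5 million years. The trypsin genes may be recording an earlier event.

Repair of staggered breaks can create an inversion and its flanking copies at once. But an inversion that breaks between existing tandem genes carries one to the far end and flips it, giving the same layout. Such breaks are too common to dismiss because they require an extra event. Your outgroup cannot decide the matter, since the gene could have duplicated after that lineage left.

1. Start from the species. Confirm that all three carriers share both breakpoints. The inversion then falls between their common ancestor and their split from the nearest noncarrier.
2. Align the two ends with each other and with the standard arrangement, including noncoding DNA. Shared intergenic sequence and gene fragments would favor staggered breaks. Two complete genes make prior duplication a serious possibility.
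3. Build a gene tree with neighboring trypsins and the outgroup gene, and inspect the closest noncarriers. Finding both copies side by side there would be strong evidence that duplication came first.
4. Date the duplication as T = K/(2r), where K is corrected synonymous divergence and r is the neutral rate per lineage, about 0.011 per site per million years. You get 0.22/0.022, or 10 million years. Attach an interval reflecting uncertainty in both quantities.
5. Compare that interval with 3–5 million years. Use T for the inversion only if they agree and the structure supports staggered breaks. If T remains clearly older, show the duplication and inversion as separate events.

Should the species dates prove unusable and the structure ambiguous, say only that the inversion is no older than roughly T. Even that ceiling fails if gene conversion continued after the inversion. Also mention that ancestral polymorphism could make the inversion older than its species range suggests.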